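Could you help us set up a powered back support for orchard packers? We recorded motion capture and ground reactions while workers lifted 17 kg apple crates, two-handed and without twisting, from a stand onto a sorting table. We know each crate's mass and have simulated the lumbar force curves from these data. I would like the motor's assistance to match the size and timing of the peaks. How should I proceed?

Settings taken straight from those curves could deliver excessive assistance, too early at pickup and too late at placement. Mass-based hand forces overlook the weight still resting on the stand or table, so peaks in the opening and closing quarters of handling can run up to roughly 25% high.

First, flag lifts whose maximum vertical pelvis residual exceeds 5% of peak net external force, even if the average looks fine. Then record with six-axis load cells in the handles, substitute those loads for the crate's mass, and tune from that. Experience across labs is mixed, so compare both versions yourself.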